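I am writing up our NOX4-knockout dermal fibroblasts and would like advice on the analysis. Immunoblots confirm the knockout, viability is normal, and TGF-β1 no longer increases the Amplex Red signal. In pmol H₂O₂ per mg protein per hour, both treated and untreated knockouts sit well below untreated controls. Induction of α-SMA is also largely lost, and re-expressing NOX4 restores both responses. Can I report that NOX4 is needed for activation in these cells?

Yes, you can. A knockout misleads when activation survives on raised basal H₂O₂, which NOX1 can supply at unchanged expression while the shared subunit p22phox rises. That calls for measuring partner subunits and transiently silencing the remaining oxidase. Your absolute rates, however, are low in both conditions, so depletion worked, and the phenotype fell with it. Plot the four rates alongside α-SMA and the rescue, and report the NOX4 requirement. Findings on compensation vary between labs, so check the rates again if you move to another line.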